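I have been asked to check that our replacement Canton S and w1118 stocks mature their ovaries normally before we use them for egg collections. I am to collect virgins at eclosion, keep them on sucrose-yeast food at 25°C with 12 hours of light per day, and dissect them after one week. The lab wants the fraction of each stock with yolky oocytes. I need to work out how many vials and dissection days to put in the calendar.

The detail that matters is 25°C for the entire week. These females will be maturing normally and will never meet the conditions that induce diapause.

If they were going to 11°C and short days, I would want a series of dissections for each stock. In that setting, Canton S arrests deeply at around three weeks and then regains yolk, while w1118 gains yolk throughout, so the date changes the answer. Here I have no passing arrest to catch, and healthy females of both stocks should all have yolk by day 7.

I will set up four vials of about ten virgins per stock and have the labels coded before I dissect. I will count a female as positive if any oocyte has reached stage 8. I will also note the stages, since I want to see mature eggs in stocks meant for egg collection. A few newly eclosed females will give me a yolk-free reference.

One dissection day is enough. I will book day 7 and pass each stock if its females have yolk and mature eggs.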